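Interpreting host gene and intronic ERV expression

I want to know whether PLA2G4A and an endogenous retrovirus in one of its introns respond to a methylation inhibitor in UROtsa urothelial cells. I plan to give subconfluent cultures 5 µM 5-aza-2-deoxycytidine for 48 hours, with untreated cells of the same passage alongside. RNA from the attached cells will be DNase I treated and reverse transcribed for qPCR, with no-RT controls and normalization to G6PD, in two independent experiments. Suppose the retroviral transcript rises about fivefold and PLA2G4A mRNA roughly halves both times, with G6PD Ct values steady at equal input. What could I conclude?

Let's follow a cell through the two days. It takes up the drug, incorporates it during S phase, and traps DNMT1 on its DNA. Methylation then falls as replication proceeds. The drug decays in the medium, but a subconfluent culture should have enough cycling cells early on, and 48 hours allows roughly one or two divisions.

Those trapped enzymes are also DNA lesions, so at 5 µM our cell may slow down or arrest. Could we just be measuring dying cells? Detached cells are left behind, and G6PD is steady at equal input, which argues against widespread RNA decay or transcriptional collapse. General deterioration would have to affect much of the attached population while sparing G6PD and raising the retroviral RNA, so it is an unlikely explanation. Milder stress remains possible, as does a density difference while the untreated cells keep growing. Either could contribute to a twofold change in PLA2G4A, which limits what we can say about mechanism.

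Our cell also makes PLA2G4A precursor containing the retroviral sequence, and no-RT controls won't reveal that. But a simple change in host transcription would move both signals together. To get a fivefold rise while the mRNA halves, we would need about a tenfold increase in intronic RNA relative to mature message. That is less likely than activation of a methylated retroviral promoter, and an assay elsewhere in the intron would check it.

We can conclude that both respond to the treatment in UROtsa cells, in opposite directions, with retroviral RNA up about fivefold and PLA2G4A mRNA down by about half. The rise fits release from methylation-dependent silencing, although showing that directly would take bisulfite analysis of the LTR. We haven't shown that the retrovirus suppresses its host gene, since a drug acting across the genome could affect each independently.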